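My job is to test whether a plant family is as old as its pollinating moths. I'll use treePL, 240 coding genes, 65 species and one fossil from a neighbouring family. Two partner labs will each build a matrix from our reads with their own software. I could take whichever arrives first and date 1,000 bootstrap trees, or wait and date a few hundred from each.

The first option repeats only what happens after the data have been prepared. Any uncertainty introduced earlier is then identical in every repeat, and so counts as zero. I remember this from comparisons of neural networks with auditory cortex: separate groups of listeners agree on the best layer, while two respectable scoring methods disagree.

Here the lab pipeline is the scoring method. With only one, I could get a tight interval that misses the moths' age and wrongly reject a shared origin. Matching trees wouldn't reassure me, because dates rest on branch lengths.

I'll wait for both, since processing can move a treePL age much further than its bootstrap interval suggests. I'll make sure they use the same loci and samples, and that one alignment is codon-aware. Then I'll filter each at three completeness thresholds, protecting the taxa that define the crown and fossil nodes, and redo branch lengths, smoothing and dating with the calibration fixed. The range across all six is what I'll compare with the moths.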